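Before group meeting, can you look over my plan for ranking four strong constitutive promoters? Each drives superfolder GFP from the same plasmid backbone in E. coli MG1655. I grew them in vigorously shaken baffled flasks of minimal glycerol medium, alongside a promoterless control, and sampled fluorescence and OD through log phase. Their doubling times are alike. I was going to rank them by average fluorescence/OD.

Your plan is sound. Strong expression on minimal glycerol can mislead when the reporter is EcFbFP or PpFbFP, whose signal per biomass may sag through degradation and possibly a shortage of their flavin cofactor. You used superfolder GFP, a stable protein that needs no flavin and matures well in shaken flasks, so no extra reporter comparison is called for. Blank the readings, subtract the promoterless strain's fluorescence/OD, and average over the same exponential OD range. With similar doubling times, those averages rank the promoters directly. Show the spread between replicates.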